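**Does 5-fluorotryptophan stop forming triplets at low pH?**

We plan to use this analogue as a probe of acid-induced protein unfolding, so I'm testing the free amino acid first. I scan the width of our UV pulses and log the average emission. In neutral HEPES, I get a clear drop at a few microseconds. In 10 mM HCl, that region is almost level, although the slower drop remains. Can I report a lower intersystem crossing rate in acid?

**Accepted answer**

You can't conclude that yet, because you removed the buffer when you changed the pH. Ordinary tryptophan in plain acid gets brighter from about 0.5 to 10 µs after the light comes on, which can flatten the triplet drop. Excitation probably releases its carboxyl proton, leaving a more fluorescent form that reprotonates slowly. Your analogue has that group too, but whether it behaves alike needs testing.

Make solutions containing 0, 1, 5, 10, 20 and 40 mM HEPES, titrating each to pH 2 with HCl. HEPES is there to speed proton exchange, which it evidently does even at this acidity. Scan each at the highest irradiance you use. If a drop emerges as you add buffer, masking is the likely explanation. Look for the top concentrations to give matching shapes, since 40 mM suffices for tryptophan but may not for your compound.

Then fit buffered curves across several irradiances, including an oxygen-free sample. Measure the fluorescence lifetime at pH 2 as well, because a shorter lifetime reduces triplet build-up even when the crossing rate is unchanged.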